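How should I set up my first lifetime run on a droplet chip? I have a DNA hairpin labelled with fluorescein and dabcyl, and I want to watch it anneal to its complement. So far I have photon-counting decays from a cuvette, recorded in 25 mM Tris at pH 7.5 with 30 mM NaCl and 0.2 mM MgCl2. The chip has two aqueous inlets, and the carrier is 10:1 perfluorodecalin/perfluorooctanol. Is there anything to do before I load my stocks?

Remake both solutions with 150 mM NaCl, keeping your Tris and magnesium, and use 1 µM hairpin. Both inlets need the salt, or mixing will dilute it.

With that carrier, low salt can distort a hairpin's decay even when salt makes no difference in a cuvette. Your existing data therefore cannot vouch for the 30 mM buffer. The droplet interface appears responsible, though the mechanism is unsettled.

Before attempting kinetics, measure the hairpin and the fully annealed duplex in both formats using the new buffer. Look for amplitude fractions within about 0.03, hairpin lifetimes within 10–20%, and duplex lifetimes within about 3%. A shared fit should give a reduced chi-squared below about 1.1. Also check that equilibrated samples look identical at several points along the channel, since any drift could pass for annealing.

The 150 mM figure rests on one hairpin, dye pair and carrier. If your decays disagree, increase NaCl in both formats until they meet. Failing that, try a better-passivating surfactant and repeat the comparison.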